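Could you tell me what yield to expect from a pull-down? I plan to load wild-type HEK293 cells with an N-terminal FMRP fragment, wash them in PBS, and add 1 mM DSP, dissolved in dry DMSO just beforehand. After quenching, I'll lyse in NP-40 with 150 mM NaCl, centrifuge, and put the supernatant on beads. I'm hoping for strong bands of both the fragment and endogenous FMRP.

Most people would ask whether your DSP has hydrolysed in storage, but a fresh stock in dry solvent takes care of that.

I'm more interested in what stays behind in the centrifuge tube. Where handling removes aggregates, the members of a sample that associate most are the ones least likely to be measured. Bacteria on roots are a good example. Clumping Bacillus strains build thick films that slough off during rinsing, so counting the washed root shortchanges them.

Your aggregating population is the fragment in its RNA-protein assemblies, probably stitched into larger networks by DSP, and your supernatant is the washed root. Expect little bait and probably a faint partner band, which you might misread as weak binding.

At 0.5–1 mM, most of this fragment ends up in the pellet. It stays soluble at 1–10 µM, so the standard recipe is roughly a hundred times too strong, and trying a half or a quarter of it won't get you there.

Make 10 µM your starting point, for 30 minutes at room temperature, and titrate from 0.5 to 100 µM with a DMSO control. Load equal cell equivalents of both fractions on a reducing gel, and pick the last dose before either protein moves into the pellet. Solubility doesn't prove crosslinking, and a gain over omitting DSP isn't established, so also compare partner recovery with an uncrosslinked pull-down.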